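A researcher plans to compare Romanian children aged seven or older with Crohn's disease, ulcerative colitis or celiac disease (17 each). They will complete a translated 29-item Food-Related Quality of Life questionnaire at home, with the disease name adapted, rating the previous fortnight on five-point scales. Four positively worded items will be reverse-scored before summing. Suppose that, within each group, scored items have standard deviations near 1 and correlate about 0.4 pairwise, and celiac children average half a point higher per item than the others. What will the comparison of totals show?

The average inter-item correlation of 0.4 tells us whether the translated items hang together well enough to be summed. Across 29 items, it gives a Cronbach's alpha of (29 × 0.4)/(1 + 28 × 0.4), or about 0.95. Because this holds within each group, inconsistent items are not a problem here, and the totals are reliable enough to compare.

Celiac children will average about 14.5 points higher on the 29–145 scale, indicating better reported food-related quality of life. The within-group standard deviation of totals will be roughly √(29 × 12.2), or 19 points, so the gap is about 0.8 standard deviations.

Comparing the 17 celiac children with the other 34 gives a standard error near 5.6, a t of about 2.6 and p near 0.01, with a 95% confidence interval of roughly 3 to 26 points. If the Crohn's and colitis means are similar, a three-group ANOVA will be just significant (p about 0.04), although individual pairwise comparisons may narrowly miss significance after correction. The totals will show a fairly large celiac advantage, estimated with modest precision.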